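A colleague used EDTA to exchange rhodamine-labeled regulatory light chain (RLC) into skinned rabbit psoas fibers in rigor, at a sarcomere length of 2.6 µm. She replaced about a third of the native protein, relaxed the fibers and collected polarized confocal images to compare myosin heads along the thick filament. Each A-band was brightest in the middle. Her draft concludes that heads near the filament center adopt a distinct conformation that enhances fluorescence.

The brightness does not support that conclusion, because it assumes equal labeling everywhere. Subunits exchanged in rigor tend to incorporate outside filament overlap. With 1.1 µm thin filaments, her overlap began 1.3 − 1.1 = 0.2 µm from the M-line, leaving much of the proximal P-zone exposed. Extra RLC is expected there, just as troponin C would favor the I-band. Easy access appears to outweigh any loosening of RLC on strained heads.

She should first fit total intensity with separate label densities, ρ, for the P-, C- and D-zones, convolved (⊗) with her measured point spread function (PSF). A uniform model belongs alongside it, since blur alone dims the tips.

She should then calculate the intensity-normalized order parameter P2 from the four polarization combinations and fit zonal values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. A difference that survives with both uniform and fitted densities would support a distinct conformation.

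Labs disagree about this labeling bias, and its mechanism is inferred, so her own fit must establish its size.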